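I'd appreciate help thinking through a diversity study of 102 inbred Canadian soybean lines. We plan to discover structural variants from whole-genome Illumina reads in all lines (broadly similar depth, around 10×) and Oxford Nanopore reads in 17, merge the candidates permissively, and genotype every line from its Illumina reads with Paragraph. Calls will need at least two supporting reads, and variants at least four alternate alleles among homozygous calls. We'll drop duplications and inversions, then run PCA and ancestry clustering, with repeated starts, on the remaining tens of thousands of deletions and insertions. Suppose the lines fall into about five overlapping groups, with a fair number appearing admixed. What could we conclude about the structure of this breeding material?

The natural reading is that your lines form several related, weakly separated groups with considerable shared ancestry, as expected when breeders repeatedly cross a limited set of parents.

Could genotyping errors create that pattern? Permissive merging and short reads will certainly leave false and missed calls. To invent groups, though, those errors would have to be shared by particular sets of lines across many loci. Your lines have similar depth and are all genotyped from Illumina reads against the same candidates, including the 17 with Nanopore data. Inbreeding makes genotypes easier to call, and your filters remove the rarest calls and least reliable variant classes. Across tens of thousands of markers, the remaining scattered errors should mostly add a little blur, while ancestry contributes a consistent signal.

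The ancestry reading therefore holds. You can describe modest structure, usefully summarised by about five overlapping groups, with many lines of mixed ancestry consistent with crossing between them. Pedigrees and maturity groups will help you name the clusters and choose divergent parents.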